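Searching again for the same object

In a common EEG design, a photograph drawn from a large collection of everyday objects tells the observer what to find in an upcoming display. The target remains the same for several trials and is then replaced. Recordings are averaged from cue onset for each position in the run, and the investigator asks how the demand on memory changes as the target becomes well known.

Establish polarity and scalp distribution before naming the late response. Using averaged mastoids, collapse across positions, view Fz, Cz and Pz, and map 475–700 ms. Centroparietal positivity indicates a late positive component. Photographs may instead yield a frontocentral negative slow wave, whose attenuation raises voltage. Treating it as a positivity falsely implies growing load.

Quantify this negativity as signed mean amplitude at Cz, apart from the N2 (200–250 ms) and N400 (350–450 ms). Because its functional meaning is unsettled, verify memory conclusions against performance.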